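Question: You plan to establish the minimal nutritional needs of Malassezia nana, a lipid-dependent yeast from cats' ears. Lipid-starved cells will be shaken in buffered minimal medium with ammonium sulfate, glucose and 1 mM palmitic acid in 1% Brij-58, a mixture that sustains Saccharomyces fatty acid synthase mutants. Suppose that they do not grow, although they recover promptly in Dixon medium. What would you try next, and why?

Model answer: The essential nutrient is offered through a solubilising agent, and the only evidence that this arrangement works comes from a distant species. A negative result in such a design has two readings: the diet is inadequate, or the means of presenting it is unsuitable. Varying the diet while keeping the presentation fixed can produce a long run of misleading failures.

Recovery in Dixon medium shows that the inoculum is viable, but it does not show that palmitic acid is insufficient. Starved M. furfur and M. pachydermatis also fail on palmitic or oleic acid in Brij-58, yet grow efficiently on either in Tergitol NP-40. It is unknown whether Brij is inhibitory or simply delivers the acids poorly. M. nana may share this behaviour, in which case I would wrongly assign it extra nutritional requirements.

I would therefore change the detergent first. Merely lowering it is unpromising, since even 0.001% Brij fails in the related species. Nor would I omit starvation, since any weak growth might then reflect carried-over lipid. I would divide one starved culture between 1% Tergitol NP-40 and 1% Brij-58, each with and without 1 mM palmitic acid, subtract matching cell-free blanks, and check for budding cells under the microscope. Growth only in Tergitol with palmitic acid would identify the carrier as the problem, and I would continue the nutritional work in that formulation.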